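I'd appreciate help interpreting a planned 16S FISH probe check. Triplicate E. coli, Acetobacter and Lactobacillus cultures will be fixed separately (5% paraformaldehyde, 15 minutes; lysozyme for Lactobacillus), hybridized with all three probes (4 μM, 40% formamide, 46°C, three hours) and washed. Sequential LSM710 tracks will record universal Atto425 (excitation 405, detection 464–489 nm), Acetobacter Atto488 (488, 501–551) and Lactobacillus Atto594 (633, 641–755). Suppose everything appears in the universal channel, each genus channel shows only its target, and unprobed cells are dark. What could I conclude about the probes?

With three dyes present, the first consideration is whether one could appear in another's channel. Atto425 emission extends into the green window, but the tracks are sequential and the dye is barely excited at 488 nm. Atto488 is effectively unexcited at 633 nm, and neither genus dye emits appreciably at 464–489 nm. The supposed result also tests this directly: E. coli carries the universal dye yet stays dark in both genus channels, and each target stays dark in the other's channel. Bleed-through large enough to mislead would have spoiled that pattern.

A second consideration is whether the negative cells are dark for technical reasons. Only Lactobacillus receives lysozyme, but the universal signal shows that probes enter all three organisms and find rRNA. Similarly, although 633 nm excites Atto594 well away from its peak near 600 nm, visible Lactobacillus shows that the excitation suffices. At the same settings, comparable off-target binding would also be seen. Dark unprobed cells exclude autofluorescence as the source of the positive signals.

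The result would show that the universal probe labels all three organisms and that each genus probe distinguishes its target from the other two under these hybridization and imaging conditions. The probes can be used together with no meaningful cross-hybridization or channel crosstalk among the strains tested.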